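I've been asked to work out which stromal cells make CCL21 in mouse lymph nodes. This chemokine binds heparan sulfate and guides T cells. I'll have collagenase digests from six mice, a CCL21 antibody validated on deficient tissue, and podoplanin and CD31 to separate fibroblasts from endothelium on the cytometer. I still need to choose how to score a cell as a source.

Most people would question the antibody's specificity first, but the validation covers that.

My difficulty is that I want to infer what is inside a cell from a signal that merely travels with it. When a measurement can't separate belonging from proximity, it inflates belonging. Membrane simulations have this problem: a calcium ion bound to a lipid and one still wrapped in water can sit at the same depth, so modellers must count direct contacts to tell them apart.

For me, the indistinguishable pair would be newly made CCL21 and CCL21 caught from a neighbour. A subset that binds it well could be promoted to a source. That happens with CXCL12 in mouse melanoma, where CD34-low fibroblasts owe most of their staining to the surface. For lymph nodes it's only my suspicion, so I need to measure it.

A permeabilized stain sees both sides of the membrane, and neither brefeldin A nor an isotype control separates them. I'll allow about four hours in brefeldin A, counting digestion, then split each sample. One aliquot gets antibody while cold and intact, and the other after permeabilization, at the same concentration and settings, each with its own background control. Subtracting surface from total will give a rough internal value per subset. I'll score a subset as a source only if sorted-cell qPCR backs that value up.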